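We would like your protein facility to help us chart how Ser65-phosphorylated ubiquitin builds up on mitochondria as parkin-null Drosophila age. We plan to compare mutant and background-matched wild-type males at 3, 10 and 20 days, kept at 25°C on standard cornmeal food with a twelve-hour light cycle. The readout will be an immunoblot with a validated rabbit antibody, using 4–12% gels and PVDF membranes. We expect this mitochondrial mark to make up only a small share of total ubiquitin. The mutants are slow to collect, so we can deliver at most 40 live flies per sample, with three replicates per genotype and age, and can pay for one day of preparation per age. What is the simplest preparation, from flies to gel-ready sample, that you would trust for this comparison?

My first thought is to isolate mitochondria, since the mark is mitochondrial and scarce, but I need to ask what that would buy.

Does its small share of total ubiquitin matter? A validated phosphospecific antibody should ignore the unmodified excess, so what counts is the absolute amount per lane. These mutants retain PINK1 and lack Parkin-driven clearance of damaged mitochondria. Although they lose Parkin's amplification, other ligases still supply ubiquitin, so I expect accumulation. Flight muscle also makes a whole fly rich in mitochondria. Young wild types may be undetectable, which would prevent a fold-change estimate but still reveal a mutant rise.

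Do I need a fraction to establish location? PINK1 generates this mark chiefly at mitochondria, so total signal is a reasonable proxy, though it cannot prove location.

Could enrichment mislead me? Forty flies would give a crude pellet within a day, but swollen, fragile mutant mitochondria might be recovered differently with age. The spins also give phosphatases and deubiquitinases time to act. Both risks fall directly on the comparison, and immediate denaturation largely avoids them.

I would therefore use whole-fly lysate. I would snap-freeze each sample of 40, grind it frozen, and homogenise it straight into about 400 µL of hot Tris buffer containing 2% SDS. After five minutes at 95°C, I would sonicate briefly, spin at 16,000 g for ten minutes at room temperature, and take the liquid between fat and debris. I would then measure protein by BCA, add reducing sample buffer and freeze aliquots for loading at about 30 µg.

My one precaution is to run every age and genotype of a replicate on one blot, normalising the whole smear to total protein. I am fairly confident of a clear mutant excess, and less sure how steeply it will rise with age.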